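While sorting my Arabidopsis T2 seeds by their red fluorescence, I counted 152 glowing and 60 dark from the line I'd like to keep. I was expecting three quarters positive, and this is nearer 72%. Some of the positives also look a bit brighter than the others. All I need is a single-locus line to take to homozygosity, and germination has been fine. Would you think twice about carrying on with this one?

No, I'd carry on with it. Out of 212 seeds you would expect 159 glowing and 53 dark, and being seven off is ordinary sampling variation (chi-square about 1.2, p about 0.27). Two unlinked loci would give only about 13 dark seeds. The brightness differences are expected too, since a third of the positives should be homozygous and those often glow more strongly.

Grow 12 to 16 positives, favouring the brighter ones to improve your odds, and harvest each plant separately. Then score about 100 T3 seeds per plant. Homozygous plants will give all fluorescent seeds, while hemizygous ones will segregate 3:1 again. Keep two or three homozygous families, and save some of the dark T2 seeds if you'd like null segregants as controls.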